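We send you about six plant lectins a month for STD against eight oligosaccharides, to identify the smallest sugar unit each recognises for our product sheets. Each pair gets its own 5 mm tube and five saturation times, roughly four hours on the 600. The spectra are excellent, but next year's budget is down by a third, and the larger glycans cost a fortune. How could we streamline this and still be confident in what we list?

I'd drop to a single saturation time of 2 seconds and test the small sugars first. Five times are useful for detailed epitope mapping, but your sheets mainly need to establish what binds. That alone takes each pair from four hours to about 50 minutes, or the monthly total from roughly 190 hours to 40.

- Move to 3 mm tubes. They need about 180 µL instead of 550, saving two thirds of the glycan and lectin. The sensitivity loss is modest on a cryoprobe, but allow extra scans on a room temperature probe.
- Start with methyl glycosides and disaccharides, including a linkage isomer, at about 1 mM with 20 µM lectin. If the terminal sugar's glycoside binds, that sugar suffices. If it fails and only one isomer binds, the neighbour and linkage probably matter. Use the expensive glycans when these all fail or you expect an extended site, as with PHA-L.
- Confirm each listing by competition. Add the proposed minimal sugar in excess to a tube containing one larger binder, and check that the larger one's STD falls.
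- Keep a protein-free control for each sugar batch, and run only one positive and one negative for repeat lots of a lectin.

List a unit only when it binds on its own, even if it is the only residue in a glycan giving STD. A silent neighbour can still be required, since STD misses hydroxyl contacts. Report negatives as no detectable binding at the tested concentration. Tight binders can also give little STD, so check surprising negatives by haemagglutination inhibition.

Before switching, reanalyse the 2 second spectra from past lectins to see whether the listings hold, which costs no instrument time.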